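A measurement misleads when the experiment disturbs something needed to produce it.

Importazole blocks entry to the nucleus, but can also reduce the total amount of a plasmid-encoded protein, possibly because expression needs import too. A faint nuclear band then exaggerates how badly transport has failed.

Likewise, walking is used to judge nerve survival after spinal injury. Mice lacking alpha-synuclein can retain more fibres yet walk worse, probably through weak dopamine drive. The cases share a logic, though their mechanisms differ.

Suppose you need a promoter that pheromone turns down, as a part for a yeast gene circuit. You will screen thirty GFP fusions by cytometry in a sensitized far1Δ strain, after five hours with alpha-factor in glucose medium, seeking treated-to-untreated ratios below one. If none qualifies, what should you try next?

This screen also relies on an intermediate that the treatment can move.

| Intervention | Readout | Intermediate |
|---|---|---|
| Importazole | Nuclear band | Protein supply |
| Gene deletion | Walking | Probably dopamine drive |
| Pheromone | Brightness | General reporter accumulation |

In such strains, pheromone multiplies reporter per cell about three- to fourfold whichever promoter is used, even without Far1. A promoter whose activity halves could therefore look twice as bright and be discarded. Raising the dose is no solution, because the boost, like true induction, grows with dose and works through Ste12.

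Before building more candidates, rerun these beside matched PGK1 and TDH3 reporters and a reporter-free strain. Subtract autofluorescence for each treatment, divide by linear side scatter, and see that the constitutive ratios settle near one. Shortlist promoters clearly below one and confirm repression by mRNA, keeping the raw values too, since your circuit will experience the extra protein.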